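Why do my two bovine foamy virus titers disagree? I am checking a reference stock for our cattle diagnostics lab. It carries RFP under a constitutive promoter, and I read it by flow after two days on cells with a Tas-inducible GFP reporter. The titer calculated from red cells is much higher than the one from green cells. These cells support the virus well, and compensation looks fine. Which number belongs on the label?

Put both on it, because they measure different things. Red counts cells expressing the cassette, including those with silent or defective genomes. Green requires Tas, whose expression starts from a weak internal promoter. A gap of around tenfold is plausible even in permissive cells, although that guide comes from a single system and needs measuring for your bovine virus.

At low multiplicity, estimate the red fraction f and the proportion p of red cells that are green. Record k/(f × p) cells to get k double-positives. For example, f = 0.025 and p = 0.1 call for 160,000 cells to get 400. The relative error of p, sqrt((1 − p)/k), is then about 5%. Record p, the cell line and the harvest time with the titers.

Before replacing your indicator, give it linked RFP and bovine foamy virus Tas from an unrelated constitutive vector. Most red cells should go green, though Tas levels may exceed those in infection. Switching to a Tas-linked viral marker would make your titers agree only by hiding the inactive infections.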